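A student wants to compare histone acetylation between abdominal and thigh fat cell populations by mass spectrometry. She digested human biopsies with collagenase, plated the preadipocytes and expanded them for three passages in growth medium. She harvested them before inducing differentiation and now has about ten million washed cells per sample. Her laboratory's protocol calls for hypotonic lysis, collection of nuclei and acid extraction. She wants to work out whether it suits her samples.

A histone extract contains whatever acid-soluble protein was present when the acid went in. If H is the histone recovered and C is everything else that dissolves, purity is H / (H + C).

Isolating nuclei keeps a fraction r of the histone and a smaller fraction q of the contaminants. Yield becomes rH, and purity becomes rH / (rH + qC). The step therefore pays when C is large and r is high.

Both conditions can fail in mature white adipocytes. Fat occupies over 95% of the cell, probably leaving C small, and nuclear preparations can recover histones poorly. Those cells are better homogenized whole in 0.33 M sulfuric acid, with the oil removed afterwards.

These cells, however, were harvested before differentiation. They have ordinary cytoplasm, no large fat droplet and nuclei that pellet readily. Both conditions hold, so the student should follow her protocol. She should lyse in cold hypotonic buffer with protease and deacetylase inhibitors, pellet the nuclei, extract them in 0.2 M sulfuric acid, and precipitate the clarified extract with trichloroacetic acid.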